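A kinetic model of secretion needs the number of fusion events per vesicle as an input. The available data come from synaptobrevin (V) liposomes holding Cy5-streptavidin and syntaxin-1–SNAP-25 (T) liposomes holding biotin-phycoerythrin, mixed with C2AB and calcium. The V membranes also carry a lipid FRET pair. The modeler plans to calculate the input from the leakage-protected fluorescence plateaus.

Suppose each active V fuses with two equally loaded T liposomes. Products then contain one Cy5-streptavidin per two phycoerythrins. Reversed loading gives 2:1, which yields less signal from identical fusion. Likewise, dye extraction from V alone would inflate dequenching only when V is labeled. These mechanisms are unproven, but show why amplitude need not count events.

Therefore, exchange all probes between populations, match size, lipid concentration, protein incorporation and spectra, and run both orientations together. If they agree, calibrate. If they differ beyond preparation variability, neither plateau nor their average belongs in the model.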